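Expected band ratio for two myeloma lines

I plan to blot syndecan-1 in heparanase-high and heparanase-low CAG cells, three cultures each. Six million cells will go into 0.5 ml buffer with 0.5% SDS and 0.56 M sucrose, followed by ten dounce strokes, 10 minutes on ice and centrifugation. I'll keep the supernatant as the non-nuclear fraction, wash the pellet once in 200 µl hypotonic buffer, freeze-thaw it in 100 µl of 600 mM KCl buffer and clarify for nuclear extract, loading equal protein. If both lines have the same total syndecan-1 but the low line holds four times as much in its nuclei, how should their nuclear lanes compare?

A fourfold difference in the cells becomes a fourfold difference on the blot only if the nuclei retain their contents until the salt extraction. Suppose the lanes came out similar, with equal protein loaded and all three cultures agreeing. Those checks would say nothing about whether the pellet had ever contained intact nuclei, which points back to the first buffer.

That buffer contains 0.5% SDS, a denaturing detergent that dissolves the nuclear envelope and strips proteins from chromatin. The 0.5 ml supplies 2.5 mg of SDS against roughly 0.5 to 1 mg of cell protein, enough to coat essentially all of it. Sucrose protects nuclei osmotically but cannot protect them from detergent, and chilling will not prevent lysis during douncing. Nuclear rupture is therefore the expected outcome. Most nuclear syndecan-1 will join the supernatant labelled non-nuclear, and any pellet will be viscous DNA, debris and trapped lysate.

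The KCl step adds a smaller problem, because potassium precipitates residual dodecyl sulfate and can take protein out with it during clarification. The wash may reduce this loss, but the compartments will already have mixed. Loading equal protein cannot undo that.

As written, the nuclear lanes should not be expected to show 4:1. They will most likely be faint or erratic, possibly with too little protein to load, and any signal from trapped lysate will tend towards 1:1 because total syndecan-1 is the same. The SDS should be replaced with a mild nonionic detergent, such as about 0.1 to 0.5% NP-40, and intact nuclei confirmed under the microscope. Both fractions should be probed for a salt-extractable nuclear protein such as SP1, for tubulin and for a plasma membrane marker, since surface syndecan-1 could swamp the nuclear signal. With clean fractions, the low line should give roughly four times the signal.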